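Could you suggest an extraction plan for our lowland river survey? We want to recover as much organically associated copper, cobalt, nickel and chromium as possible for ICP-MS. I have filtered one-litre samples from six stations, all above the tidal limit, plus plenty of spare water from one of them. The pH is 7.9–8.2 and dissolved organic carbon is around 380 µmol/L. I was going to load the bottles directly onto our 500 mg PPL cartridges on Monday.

Acidify before you load. At your river's pH, most ligands are charged and pass through with their metals. At pH 2, roughly fourfold better carbon retention outweighs the complexes lost to dissociation. Expect about twice the copper and nickel, four times the cobalt and tens of times the chromium. Should you extend downstream, the copper and nickel gains disappear by a salinity of about 17.

1. Save aliquots for carbon and total metals, then add trace-metal-grade HCl until the remainder measures pH 2.
2. Condition with methanol, then 0.01 M HCl, and load slowly.
3. Wash with two cartridge volumes of 0.01 M HCl and dry under nitrogen.
4. Elute with at least 2.5 mL methanol and weigh it.
5. Dry an aliquot completely, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes.

These gains rest on limited evidence, so extract your spare water in replicate at both pH values. Include blanks, especially for chromium. Describe the results as PPL-extractable at pH 2, since acid can redistribute metals.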